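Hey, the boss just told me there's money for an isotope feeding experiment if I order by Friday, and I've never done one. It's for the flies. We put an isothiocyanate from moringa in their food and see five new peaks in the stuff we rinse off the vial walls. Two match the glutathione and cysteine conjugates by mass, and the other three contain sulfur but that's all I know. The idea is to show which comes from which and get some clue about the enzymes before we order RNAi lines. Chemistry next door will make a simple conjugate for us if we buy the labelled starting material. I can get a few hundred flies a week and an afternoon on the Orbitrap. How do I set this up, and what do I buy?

I'd buy glutathione labelled with 13C and 15N in the cysteine, if available, and have chemistry attach your isothiocyanate. Avoid the common glycine-labelled version, which loses its label before the cysteine conjugate. For Friday, the realistic purchase is probably 100 mg of 13C3,15N L-cysteine, plus unlabelled isothiocyanate. That conjugate tests whether your unknowns lie downstream of it. Confirm quantities with the chemists first.

1. Rehearse with unlabelled conjugate at your usual dose in fresh, mildly acidic sucrose solution.
2. Feed labelled conjugate, unlabelled conjugate, free isothiocyanate or vehicle, using four vials of 20 flies each.
3. Include labelled food without flies, because these conjugates release isothiocyanate and swap thiols spontaneously.
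4. Transfer flies at 6 hours and finish at 24, rinsing each vial with cold, acidified aqueous methanol. Freeze the rinses.
5. Run pooled samples first to fit your afternoon, without cleanup, with full scan and MS/MS in both polarities.

A shift of 4.007 Da means the cysteine carbons and nitrogen remain, as in N-acetylation. A shift of 3.010 means nitrogen loss, as in the cyclic mercaptopyruvate conjugate. That could be transamination, but this product also forms spontaneously from a 4-amino analogue, which your flies may or may not make. Check a fresh rinse for an earlier peak, 0.984 Da lighter when unlabelled. If it shifts by 4.007, prioritise enzymes that oxidise amino groups for RNAi. If it's absent, try transaminases. No shift is ambiguous, since released isothiocyanate can pick up unlabelled glutathione.

Before ordering, check your unknowns against the cysteinylglycine and N-acetylcysteine conjugates, 57.021 and 42.011 Da above the cysteine conjugate. Matches would suggest gamma-glutamyl transpeptidase and an N-acetyltransferase, respectively. The mercaptopyruvate and amino forms lie 1.032 and 2.016 Da below the cysteine conjugate.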